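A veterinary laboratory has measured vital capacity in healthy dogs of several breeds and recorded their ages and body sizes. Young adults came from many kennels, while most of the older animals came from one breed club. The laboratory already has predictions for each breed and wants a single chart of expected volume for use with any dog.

At fixed size, write log volume as f(age) + c, where c is a breed's offset. With constant breed weights w and age-band counts n, each breed's share is s = wn / Σwn. Pooled data therefore follow f(age) + Σsc, so changing shares masquerade as aging. Refitting size and age terms can even carry predictions outside the breed-specific range.

Plot shares against age, then overlay pooled and breed curves to find crossings. In humans, pooled GLI 2023 forced vital capacity overtakes the highest 2012 prediction, the European, at about 78 in women and 91 in men, lowering percent predicted thereafter. Weighting is the suspected, unconfirmed cause.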